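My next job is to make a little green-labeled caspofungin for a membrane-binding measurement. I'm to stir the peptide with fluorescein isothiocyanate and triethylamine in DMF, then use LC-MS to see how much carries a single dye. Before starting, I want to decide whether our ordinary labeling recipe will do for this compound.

I remember that propargyl caspofungin, even Boc-protected, can fail in copper-catalyzed coupling to fluorescein azide and succeed with 2,2′-bipyridine. Labs differ on that, so for a click I'd add the ligand and check a tiny vial without it. But my dye is an isothiocyanate. It reacts directly with a free amine to form a thiourea, and no copper is involved, so bipyridine has nothing to assist. I'll use about one equivalent of dye, stir in the dark, and purify the singly labeled product by our normal method.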